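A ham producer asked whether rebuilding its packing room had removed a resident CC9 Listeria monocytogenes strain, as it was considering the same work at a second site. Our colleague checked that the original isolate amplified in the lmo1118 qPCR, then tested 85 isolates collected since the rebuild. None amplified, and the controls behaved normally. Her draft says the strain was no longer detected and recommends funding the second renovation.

The recommendation is premature. A clone can include members with and without lmo1118, so survivors could test negative although the original isolate amplified.

She should test all 85 for the site's other clonal complexes, commonest first, excluding only clear positives. Each Ct cutoff belongs just above the early true positives, calibrated locally against known positives and negatives at similar DNA concentrations. Everything unassigned, including intermediate signals, needs species confirmation, sequencing and genome-wide comparison with the resident strain. Until then, the report should call the rebuild's effect unresolved.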